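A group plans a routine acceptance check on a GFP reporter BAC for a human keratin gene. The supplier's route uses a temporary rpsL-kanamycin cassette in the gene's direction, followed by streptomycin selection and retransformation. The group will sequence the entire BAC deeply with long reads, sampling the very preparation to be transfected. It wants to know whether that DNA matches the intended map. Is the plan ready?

The construct's history includes a temporary insert tried in just one direction, and direction can affect whether bacteria maintain an intermediate. At human transthyretin, for unknown reasons, this cassette gives stable BACs when reversed but not when it follows the gene. Anyone starting work at an untested locus has reason to build both.

Something similar could happen with keratin, costing the supplier clones or leaving a rearranged product. However, it cannot mislead this check. The group reads the finished molecule in full, so any inherited deletion or rearrangement would appear as a mismatch, whatever its origin.

The plan is ready, and no second orientation is needed. Sequence the preparation, compare it with the map, and accept it if they agree.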